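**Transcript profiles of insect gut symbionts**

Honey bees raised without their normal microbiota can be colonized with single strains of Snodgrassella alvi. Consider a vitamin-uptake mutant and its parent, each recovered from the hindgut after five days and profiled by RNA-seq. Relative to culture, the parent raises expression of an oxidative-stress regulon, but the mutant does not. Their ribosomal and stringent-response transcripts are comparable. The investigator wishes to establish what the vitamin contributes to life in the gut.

The customary approach takes normal housekeeping transcripts as proof of activity and goes straight to the regulator. Yet sequencing measures proportions of RNA, which can look normal in cells that have ceased to induce anything.

Responsiveness must therefore be tested directly. Equip both strains with a fluorescent reporter driven by an unrelated inducer, and validate it in culture. Induce separate groups of bees soon after colonization and on day five, using the shortest pulse that distinguishes the parent from vehicle controls. With a threshold set from those controls, calculate for each bee:

Responding fraction = reporter-positive bacteria / all independently labeled bacteria.

Compare strains at each time, and take viable counts to distinguish silence from death. The early pulse verifies delivery and reporter function. A response that subsequently vanishes from living mutants indicates quiescence, whereas one that persists supports examining specific regulation or gut location. An unresponsive parent makes the assay uninformative.

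Evidence for this effect is confined to one species in cultured macrophages. It is unlikely where the mutant demonstrably grows or induces other genes normally at the sampling time.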